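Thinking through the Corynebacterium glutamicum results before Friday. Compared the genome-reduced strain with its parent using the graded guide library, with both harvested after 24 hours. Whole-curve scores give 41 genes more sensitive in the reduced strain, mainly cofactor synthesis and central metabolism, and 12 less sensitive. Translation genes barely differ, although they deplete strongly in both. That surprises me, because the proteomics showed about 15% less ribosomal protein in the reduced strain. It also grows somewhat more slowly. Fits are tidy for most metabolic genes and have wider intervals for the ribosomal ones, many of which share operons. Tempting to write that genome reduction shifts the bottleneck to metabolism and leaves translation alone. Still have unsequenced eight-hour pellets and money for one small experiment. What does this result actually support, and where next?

I can say that the reduced strain looks more sensitive to knockdown of a set of cofactor and central metabolism genes. I can't yet say that translation is unaffected or that the bottleneck has moved. Most translation guides may simply have bottomed out in both strains by 24 hours, which would also explain the wide intervals. Any difference would then sit in the weakest guides, and whole-curve scores would average it away. Shared operons mean those genes aren't independent observations, and 15% less ribosomal protein could just reflect slower growth.

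Before Friday, I'll rescale depletion by each strain's doublings, group genes by operon, and compare every gene's fitted fitness at zero predicted guide strength (or the weakest covered), leaving the intercept free. I'll report hits from either score, correcting across both and checking that new ones rest on several weak guides with decent remaining counts. Fewer doublings means less depletion in the reduced strain, so the 12 less sensitive genes are the most suspect, while the 41 are more likely to hold. I'll also check whether the deletions removed paralogues or salvage routes for those 41.

If even the weakest translation guides are at the counting floor, the money goes on sequencing the eight-hour pellets, provided the ODs show roughly three or more doublings after induction. Curves that separate there would reveal a masked difference, while overlap with tight intervals at intermediate depletion would support similar sensitivity.

If eight hours is too early, or the weak guides never bottomed out, I'll instead measure growth rates in both strains with weak and strong guides against two ribosomal operons, and weak and intermediate guides against two metabolic hits, alongside a non-targeting control. If translation differs, the weak guides should separate the strains while the strong ones impair both.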